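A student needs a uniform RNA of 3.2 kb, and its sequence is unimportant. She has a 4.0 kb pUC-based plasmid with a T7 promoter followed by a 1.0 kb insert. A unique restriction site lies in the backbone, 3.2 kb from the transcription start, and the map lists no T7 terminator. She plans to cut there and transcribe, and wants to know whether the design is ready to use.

**1. What should she check before cutting?**

She should follow the map from the transcription start, in the direction of transcription, and measure to the near edge of the replication origin. That distance is her maximum usable length, even if a motif search finds nothing. A pUC-type origin can stop roughly half of the T7 polymerases that enter it. If hers spans 1.4 to 2.0 kb, she should expect a second RNA in that size range. Complete digestion or PCR of the same region should not help, because both preserve the sequence responsible.

**2. How should she build the template?**

For an RNA shorter than 1.4 kb, a cut or reverse primer before the origin would suffice. To reach 3.2 kb, she must clone at least 1.8 kb more DNA between the promoter and origin, then end the template at 3.2 kb. Alternatively, she can amplify an origin-free region from another source using a forward primer that carries the promoter. Either way, the finished template must contain only one T7 promoter. If she cannot redesign, she should gel-purify the long RNA and allow for the lost yield.

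**3. How can she tell whether the design works?**

She should run a small, DNase-treated reaction on a denaturing gel, since new DNA may have its own stops. A short band whose length maps within the origin makes the origin the suspect. That band should lengthen by the size of any insertion ahead of the stop, and stay put when the template end moves downstream.

Staining follows mass, so she should divide each band's intensity by its length, giving S for the short RNA and F for the full-length RNA. The fraction terminating is p = S/(S + F). Her own measurement matters because the exact stop is unknown, efficiency may vary with the origin, polymerase and conditions, and the opposite orientation needs a separate test.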